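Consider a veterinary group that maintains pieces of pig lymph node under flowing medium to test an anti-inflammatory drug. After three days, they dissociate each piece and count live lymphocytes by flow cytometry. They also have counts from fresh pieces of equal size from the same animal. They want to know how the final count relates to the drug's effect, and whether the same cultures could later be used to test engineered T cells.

Start with N cells. Ignoring division and disintegration, a fraction R remains in the tissue, and a fraction V of those is alive. The final count is L = N × R × V.

A low L therefore cannot distinguish departure from death. Counting the medium supplies R = tissue cells / (tissue cells + medium cells), while Annexin V/DAPI staining supplies V.

For L to reflect the drug, R should approach one and untreated V should approach its fresh value. Conventional collagen sponges undermine both, since lymphocytes wash out and viability drops. The tissue needs a soft enclosure that passes nutrients. Accordingly, embed four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C, let it set, and perfuse without sponges.

It does not follow that added T cells are excluded. Despite the small pores, a few circulating anti-CD19 CAR T cells enter embedded human tissue and deplete B cells within about two days.

The evidence is limited and human, so first measure R and V in untreated pig tissue with each mount.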